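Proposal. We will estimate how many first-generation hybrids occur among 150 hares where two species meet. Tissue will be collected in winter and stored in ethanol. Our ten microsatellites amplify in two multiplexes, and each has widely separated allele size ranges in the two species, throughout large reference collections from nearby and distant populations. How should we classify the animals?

Review. Picking a few exceptions from many animals with a small panel invites the question of whether errors could supply them all. In single-nucleus genotyping, for instance, spurious molecules, possibly made during amplification, can make normal cells look mutant. With about ten microsatellites, NewHybrids can similarly label a tenth of pure animals hybrids, probably because the species carry alleles of matching length.

That confusion requires alleles that could have come from either species, and your separated size ranges exclude it. A first-generation hybrid will carry one allele from each range at all ten loci, which a pure hare cannot do by chance. Run NewHybrids with your references as usual, and report the F1 count.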